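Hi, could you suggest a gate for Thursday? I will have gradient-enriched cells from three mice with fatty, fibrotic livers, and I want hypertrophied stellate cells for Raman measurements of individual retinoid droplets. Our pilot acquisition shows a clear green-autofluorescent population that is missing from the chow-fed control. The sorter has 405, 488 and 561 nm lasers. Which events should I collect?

The usual choice is the most granular green events, since droplets scatter light, but these mostly emerge opaque, without discrete droplets, while still passing a fluorescence purity check. Give your gate a side-scatter ceiling instead. Plot linear side scatter, preferably from the 561 nm laser, against logarithmic green fluorescence. Test-sort the medium and high bands and inspect them microscopically, because the boundary varies. Put the ceiling where opaque cells take over, and collect the medium band. Expect only about half to be intact, and choose those for Raman that day.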